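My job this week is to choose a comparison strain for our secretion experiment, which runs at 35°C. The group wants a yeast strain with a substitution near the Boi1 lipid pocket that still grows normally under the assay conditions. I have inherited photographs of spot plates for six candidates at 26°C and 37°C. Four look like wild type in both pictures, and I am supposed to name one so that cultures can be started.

Most people would take any of the four, reasoning that growth at 37°C guarantees growth at 35°C. But pocket mutants can fail at 35°C and recover two degrees higher, perhaps because heat supplies more PI(4,5)P2. My healthy comparison could be defective exactly where we use it. Few such alleles are known, so I cannot guess the odds. I will spot all six beside wild type at 26, 30, 35, and 37°C, then choose one that grows normally at a verified 35°C. Future screens here should include that plate from the outset.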